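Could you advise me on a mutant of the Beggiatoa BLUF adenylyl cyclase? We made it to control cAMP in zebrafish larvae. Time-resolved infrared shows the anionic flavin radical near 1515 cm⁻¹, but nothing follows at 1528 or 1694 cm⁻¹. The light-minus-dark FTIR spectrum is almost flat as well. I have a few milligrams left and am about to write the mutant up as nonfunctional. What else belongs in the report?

Measure turnover under continuous blue light and in darkness, alongside wild type, before calling it nonfunctional. Its catalytic efficiency could still be nearly normal. A yield too low to detect per flash can accumulate if the signaling state lasts seconds. The FTIR cannot confirm inactivity either, because protein already active in darkness subtracts out.

Vary ATP, report kcat, KM and kcat/KM, and compare absolute dark rates. Also look for a flavin red shift under sustained light. Even a few nanometers hints at function, though evidence for that clue is thin, so let the rates decide.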